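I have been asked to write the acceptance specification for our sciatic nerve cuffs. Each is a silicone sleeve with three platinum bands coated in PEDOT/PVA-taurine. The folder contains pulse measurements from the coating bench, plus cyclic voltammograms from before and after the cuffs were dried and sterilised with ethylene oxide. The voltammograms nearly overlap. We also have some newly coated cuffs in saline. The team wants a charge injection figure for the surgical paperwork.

My first thought is to copy the bench figure, given those voltammograms. But they only tell me how much charge the coating stores during a slow sweep. What it delivers in a brief pulse will probably have fallen with drying and sterilisation, and putting the same coating in a cuff gives me no reason to expect otherwise.

So I need paired pulse data. I'll test the new cuffs after 24 hours in buffered saline, using charge-balanced biphasic pulses of 100 microseconds per phase. I want the current at which the end-of-cathodic-phase voltage, less the access voltage, hits −0.6 V against Ag/AgCl. That current times phase width, over geometric band area, is my limit.

Then I'll have them dried, sterilised and aerated, rehydrate them completely and measure again. This second set becomes the specification. I'll average the bands to get one after-to-before ratio per cuff.

The size and cause of the loss are poorly established, so some cuffs should only be dried and rewetted. The paperwork must also require a polarisation check on the nerve.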